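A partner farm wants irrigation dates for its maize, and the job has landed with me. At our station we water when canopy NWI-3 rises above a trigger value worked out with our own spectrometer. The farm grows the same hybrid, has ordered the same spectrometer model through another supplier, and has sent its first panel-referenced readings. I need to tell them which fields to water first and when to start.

I should run their spectrometer beside ours before applying our trigger. Their mirrors or grating may differ, shifting the 970 nm index despite the panel and making every irrigation early or late. I can't predict which.

We'll read identical wet and dry maize canopies simultaneously, with matching geometry, panel and smoothing. I'll add the mean of ours minus theirs to their values, or use Deming regression if that difference changes with wetness, then check on unused plots. Meanwhile, I can rank their fields within a session, but start dates need independent water measurements.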